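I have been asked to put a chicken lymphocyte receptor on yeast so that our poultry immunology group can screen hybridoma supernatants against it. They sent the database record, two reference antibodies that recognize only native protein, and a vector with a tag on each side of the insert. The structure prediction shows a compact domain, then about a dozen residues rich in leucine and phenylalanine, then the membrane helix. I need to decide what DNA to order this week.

Most people would copy the annotated extracellular region and expect it to display normally. But that annotation only tells me which side of the membrane a residue occupies. Those last dozen residues could trap the whole fusion inside the yeast, leaving both tags faint and the reference antibodies near background. I might then wrongly decide that yeast cannot fold this protein.

I will order the insert with and without that stretch, and leave the chicken signal peptide off both, since it could be similarly harmful. An exon junction might offer a cut, provided I lose no structural cysteine or needed epitope.

After setting voltages with a reliable displayer, I will measure both tags and both antibodies in three separate inductions. Each geometric mean gets divided by the short construct's. Reduced tags would mean less display, and a steeper antibody drop would suggest misfolding as well. Heated cells should lose binding.

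The precedent is a single mammalian protein, so my comparison has to settle this. Only if trimming leaves binding poor will I consider stabilizing mutations.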